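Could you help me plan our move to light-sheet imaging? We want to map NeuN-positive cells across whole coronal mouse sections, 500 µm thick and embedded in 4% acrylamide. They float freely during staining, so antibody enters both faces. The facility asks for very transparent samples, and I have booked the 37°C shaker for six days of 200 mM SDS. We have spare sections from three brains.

Your images will record antibody that has diffused inward and bound surviving NeuN, and no microscope can recover label that never bound. Expect the best labeling after one to two days of SDS, with NeuN favoring two. By day three it reaches less deeply, probably through epitope damage, so six days could give you beautiful optics and an empty center.

Plan provisionally on 48 hours, and use refractive index matching to finish the optical job. Not every lab finds the same window, so check it with your spares.

Give sections from each brain 24, 48 or 72 hours of SDS. Wash them alike, stain for 20 hours at room temperature, and hold illumination, exposure and orientation constant. Reslice the volumes parallel to the section faces. For each plane, mask the nuclei and take their mean intensity minus the mean outside. Working inward from each face, locate where this value halves from its peak.

Choose the duration with the deepest reach among those that stay bright. Finally, stain for three days and inspect the midplane.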